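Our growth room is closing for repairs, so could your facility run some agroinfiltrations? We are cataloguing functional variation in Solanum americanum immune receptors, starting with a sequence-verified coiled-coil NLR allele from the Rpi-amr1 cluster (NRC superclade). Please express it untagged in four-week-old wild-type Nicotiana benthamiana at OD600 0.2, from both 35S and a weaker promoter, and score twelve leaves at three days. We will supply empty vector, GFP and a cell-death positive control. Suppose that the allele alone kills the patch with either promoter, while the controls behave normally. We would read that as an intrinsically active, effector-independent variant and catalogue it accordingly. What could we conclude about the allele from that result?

A collapsed patch would tell us that cells died when your allele was expressed in N. benthamiana in the presence of Agrobacterium, so the question is which routes could lead there.

Normal empty-vector and GFP patches would rule out infiltration damage or the bacteria alone as sufficient causes. The construct is untagged and sequence-verified, which removes tag-induced activation and cloning mutations. Overexpression can make NLRs fire, and death with the weaker promoter would make that less likely, although it would not establish native protein levels.

The harder issue is that supplying no effector does not leave the receptor with nothing to respond to. It would be surrounded by another species' proteins, including the NRC helpers through which it would be expected to signal. A normally regulated receptor could recognise an N. benthamiana protein, be mismatched with a resident immune partner, or lack a restraint present in S. americanum, much as happens in hybrid necrosis. It could also respond to something Agrobacterium delivers or induces. Any of these could kill all twelve patches with either promoter, while the negative controls stayed healthy because they lack the receptor. True autoactivity would look identical.

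Removing the NRC helpers or mutating the P-loop would not settle this, since both triggered and spontaneous signalling would be expected to need them. The allele's origin is more informative. If it came from a healthy plant that expresses it, there is reason to suspect that it is quiet at home, and cataloguing it as intrinsically active could mislabel a working recognition allele.

Separating these readings means changing the host and the delivery, for example by transfecting S. americanum protoplasts with the allele and a viability reporter, alongside a non-autoactive allele and with expression confirmed. Death there would support autoactivity, whereas survival would point towards something specific to the infiltration system.

We can run the infiltrations as you describe, but that result would support only the entry "causes cell death in agroinfiltrated N. benthamiana without a co-expressed effector". Please leave intrinsic activity unassigned until it has been tested in the native species without Agrobacterium.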